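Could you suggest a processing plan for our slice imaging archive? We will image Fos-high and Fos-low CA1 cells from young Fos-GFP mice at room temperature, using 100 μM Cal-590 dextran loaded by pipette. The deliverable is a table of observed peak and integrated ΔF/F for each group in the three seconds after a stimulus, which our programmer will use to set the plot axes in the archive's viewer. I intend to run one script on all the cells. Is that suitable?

Yes, use one script. The difficulty with these groups arises when their signals are read as firing rates. Fos-high cells under your conditions give lower peaks for a given spike count, so a common conversion can undercount their spikes. Your table describes observed ΔF/F for setting plot axes, and identical processing is right for that purpose.

Draw cell outlines by one rule and subtract background in the same way throughout. Take F0 from a fixed window before each stimulus and calculate (F − F0)/F0. Within your three-second window, extract the maximum and the area under the trace. Apply the same exclusions for movement and detector saturation to both groups.

Tabulate each group's median, interquartile range and extremes, keeping mouse and cell identifiers with the underlying values. Label the columns as peak ΔF/F and integrated ΔF/F, and include the dye, temperature and frame rate in the metadata.

Send your programmer the values as measured, with axis limits wide enough to cover both groups.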